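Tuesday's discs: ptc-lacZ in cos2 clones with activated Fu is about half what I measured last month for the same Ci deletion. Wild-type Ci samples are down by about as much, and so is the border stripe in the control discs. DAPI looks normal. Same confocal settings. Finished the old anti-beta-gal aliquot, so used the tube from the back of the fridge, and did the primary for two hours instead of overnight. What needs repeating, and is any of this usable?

The staining is almost certainly what needs repeating. The control border stripe fell along with everything else while DAPI held up, which points to weaker beta-gal detection. Either the short primary or the old tube could account for that.

Tuesday's discs are still usable for pattern and for whether clones turn on ptc-lacZ, though a faint response could be missed. You can also compare genotypes stained together, provided the signal is comfortably above background. Subtract background, then express clone intensity relative to the border stripe in that day's wild-type controls. If those ratios match last month's, they count as supporting data, but don't pool raw intensities across the two days.

For final numbers, repeat the deletion, wild-type Ci and control discs together, with the primary overnight at 4°C and an antibody you trust. To find out whether the fridge tube is any good, first check its host species and recommended dilution, then split some control discs between that tube and a fresh aliquot, both overnight. If both look normal, the two hours was the problem, and if only the fridge tube is dim, replace it. If both are dim, try fresh secondary and have the laser power checked.

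Set up the crosses now if you have no larvae coming, since that's the slow part.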